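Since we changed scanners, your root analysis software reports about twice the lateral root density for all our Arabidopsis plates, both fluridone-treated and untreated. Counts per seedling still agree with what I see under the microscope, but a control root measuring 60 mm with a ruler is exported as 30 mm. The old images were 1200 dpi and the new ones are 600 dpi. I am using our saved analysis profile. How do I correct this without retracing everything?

Your saved profile is almost certainly still applying 1200 dpi to the 600 dpi images. That halves every length and doubles laterals per unit length while leaving counts correct. The tracings should be fine, so you only need to correct their scale.

The quickest fix is in a copy of the exported data. For the new scans only, multiply lengths by two and divide lateral densities by two. Diameters and distances between laterals also need multiplying by two, areas by four, and volumes by eight. Counts, angles and ratios of two lengths stay as they are. Add columns for scanner and correction factor so nobody applies it twice.

To fix it at the source, back up the project, duplicate the profile, and set the copy to 600 dpi, which is 23.62 pixels per mm or 0.0423 mm per pixel. Keep the original for the 1200 dpi images. If your version allows existing tracings to be recalibrated, try that on one image and export again, avoiding any option that reruns root detection and could overwrite manual edits. Your control root should now read 60 mm. If it still reads 30 mm, the scale is probably stored with each image or tracing, so change it there or use the spreadsheet correction.

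Before pooling old and new results, scan a ruler horizontally and vertically and confirm that both directions measure correctly. For future automatic tracing, review any thresholds set in pixels, halving those for length or width and quartering those for area. Your microscope counts suggest that 600 dpi is resolving the laterals adequately, so there is no need to rescan. Leaving a small ruler in every scan will make any later calibration change easy to catch.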